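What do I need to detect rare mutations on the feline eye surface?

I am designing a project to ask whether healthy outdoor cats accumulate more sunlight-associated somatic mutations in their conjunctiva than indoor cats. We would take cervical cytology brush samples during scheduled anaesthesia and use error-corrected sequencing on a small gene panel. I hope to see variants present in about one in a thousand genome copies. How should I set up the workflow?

Your detection limit depends on how many original genome copies enter the library, and extra sequencing cannot restore copies you never recovered. The brush is the first thing to reconsider. Despite its stiffness, it gives on average only about a fifth to a sixth of the host DNA obtained with at least one small flocked swab from healthy conjunctiva in anaesthetised cats.

1. Work out the input. The chance of including a variant of frequency f among N copies is 1 − (1 − f)^N. For one in a thousand, you need about 3,000 successfully read copies for a 95% chance of seeing it once. Allow considerably more for library losses.

2. Collect with a Copan FLOQSwab, keeping the site, strokes and contact time the same for indoor and outdoor cats.

3. Store the swab dry at −20 °C. Extraction with the Maxwell 16 Buccal Swab LEV kit into 50 µL is a workable route.

4. If your sequencing provider requires another extraction, test the devices with it first, since a different protocol could shrink or even reverse the advantage. Use 8 to 10 healthy cats, randomising one device to each eye. Run a single-copy host qPCR, such as albumin, and compare cycle thresholds within each cat, because cats differ by up to about seven cycles. This will show a gap near 2.5 cycles but not a subtle one. Take the swab if it is clearly ahead, the brush if it is clearly ahead and well tolerated, and otherwise the device that is easier and kinder to use.

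5. Quantify amplifiable copies in every study extract. Certain cats gain little from the swab, so the average cannot stand in for a measurement.

6. Express mutation counts per error-corrected base sequenced, so that differences in input do not masquerade as an effect of sunlight.

Budget for flocked swabs, and send for sequencing the extracts that reach your calculated input.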